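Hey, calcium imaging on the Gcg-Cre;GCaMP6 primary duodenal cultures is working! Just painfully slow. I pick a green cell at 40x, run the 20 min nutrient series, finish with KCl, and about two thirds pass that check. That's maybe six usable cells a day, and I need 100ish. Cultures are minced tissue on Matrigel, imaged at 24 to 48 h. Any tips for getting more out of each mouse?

Your biggest gain will come from recording several cells at once, since two thirds passing KCl is respectable. I'd try these in order:

1. Drop to 20x, or 10x if the signal allows, using the highest NA available and 2 × 2 binning. That gives four or sixteen times the area, with enough resolution for whole-cell signals.
2. If you have a motorised stage, cycle through three to five fields, returning to each every 2 to 3 seconds.
3. Draw your regions afterwards from the KCl response. Resting GCaMP6 is dim, so picking by eye misses healthy cells and favours bright, calcium-loaded ones that then fail.
4. Plate small crypt fragments in a central spot on thin Matrigel, around 2%, to concentrate cells in one focal plane. If you only mince, add collagenase XI digestion at about 0.3 mg/ml, and include 10 µM Y-27632 at plating for survival.
5. Spread each prep over more dishes and image on both days, using a fresh dish per series to avoid desensitisation.

Stick to green cells within epithelial patches and skip spindle-shaped ones outside them. BAC Gcg-Cre also labels some villus mesenchymal cells, which could carry over into culture and might respond to KCl. If that's your line, stain a few imaged dishes for GLP-1 to check your picks.

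If cells are still sparse, ileum and colon have more L cells, but switch only if your question allows, as their nutrient responses differ.

Three usable cells per run would get you to 100 in about four imaging days. Spread those across at least four or five mice, since cells from one prep aren't independent.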